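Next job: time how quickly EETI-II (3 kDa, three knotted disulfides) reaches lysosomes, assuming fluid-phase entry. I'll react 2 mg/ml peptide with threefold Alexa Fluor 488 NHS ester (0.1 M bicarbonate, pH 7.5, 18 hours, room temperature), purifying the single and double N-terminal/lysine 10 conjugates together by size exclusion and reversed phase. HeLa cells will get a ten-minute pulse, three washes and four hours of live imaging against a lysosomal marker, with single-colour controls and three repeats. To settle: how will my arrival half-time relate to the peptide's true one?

The measurement follows the conjugate, so the first question is whether labelling changes its route. One or two Alexa 488 groups add appreciable mass and negative charge to a 3 kDa peptide. To alter arrival time, however, they would have to create membrane binding or different sorting. This hydrophilic dye is unlikely to do either, and fluid-phase cargo moves at a rate set by endosome maturation. Single and double conjugates should therefore differ mainly in brightness.

The long bicarbonate incubation could drift alkaline and allow some deamidation, but extensive scrambling of a stable knot without added thiol is unlikely. Size exclusion followed by reversed phase should remove hydrolysed dye, which could otherwise act as a tracer itself.

Fluorescence could also outlast the peptide. That would matter for measuring lysosomal persistence, but the knot resists proteolysis, and cleavage after delivery would not change arrival time. Alexa 488 also stays bright at lysosomal pH.

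The measured half-time should therefore approximate the unlabelled peptide's true one, with no substantial systematic shift expected under fluid-phase entry. It should be timed from the pulse midpoint, allowing roughly five minutes either way for entry time, and reported as arrival in marker-positive compartments, which usually include late endosomes.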